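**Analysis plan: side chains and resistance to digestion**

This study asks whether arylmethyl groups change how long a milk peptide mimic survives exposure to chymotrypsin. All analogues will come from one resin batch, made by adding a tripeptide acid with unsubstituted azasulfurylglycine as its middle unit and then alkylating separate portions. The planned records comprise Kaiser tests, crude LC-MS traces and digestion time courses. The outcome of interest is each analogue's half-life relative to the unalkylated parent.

**Secure the backbone first.** Direct activation of this fragment can attach predominantly its N-terminal residue, omitting the other two. Half-lives would then describe molecules lacking the site under study. The batch will therefore be made from a fragment carrying N-terminal Alloc and temporary Fmoc on the sulfonyl-bound hydrazide nitrogen, introduced with Fmoc-OSu before ester cleavage. Coupling will use 1.25 equivalents apiece of acid, DIC and HOBt in DMF for 18 hours. Acetic anhydride capping will precede Fmoc removal and alkylation.

**Accept material by mass.** Kaiser results will not qualify a batch, because either outcome uses up the amine. Cleaved samples will be searched for an Alloc-bearing species below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass. Its share will be reported, since behavior beyond one peptide family is unknown. After alkylation, LC-MS will distinguish unreacted, singly and doubly alkylated chains.

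**Estimate stability last.** For purified compounds of confirmed identity, we will fit first-order decay, calculate half-life as ln(2)/k and divide by the parent's value.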